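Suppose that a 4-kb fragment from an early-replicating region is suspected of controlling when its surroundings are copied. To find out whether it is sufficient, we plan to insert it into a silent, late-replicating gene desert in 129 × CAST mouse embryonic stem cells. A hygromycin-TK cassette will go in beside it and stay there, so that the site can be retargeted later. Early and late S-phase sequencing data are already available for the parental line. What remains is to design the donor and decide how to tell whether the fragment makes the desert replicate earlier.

A timing profile reflects everything inserted at a site, including the selectable marker. Mouse Pgk1, the customary marker promoter, can move a silent late domain partway toward early replication even with a transcript of only 2 kb, and CAG can move it further. Simply comparing knock-in and parental cells may therefore credit the fragment with the marker's effect, or hide a real effect beneath it. Transcriptional elongation is the likely cause.

1. Drive the marker with human PGK. This is the most important choice, because it supports hygromycin resistance and, with a short transcript, rarely advances timing. Confirm the species by sequence, since the mouse and human promoters are not interchangeable.
2. Keep the transcript short, end it with a polyA signal, and avoid aiming it into a long gene. Even human PGK can advance timing when it drives about 100 kb of transcription.
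3. Target one allele, and make a second line with only the cassette at the same position.
4. Perform Repli-seq on biological replicates, and calculate T = log2(early/late) for each allele in 50-kb bins.
5. Correct for natural differences between homologs: advance = (T of edited allele − T of homolog) − (the same difference in parental cells). Test individual bins and average across the domain.
6. Confirm that the cassette-only line stays within replicate variation. If a null result matters, use multi-fraction Repli-seq, because two fractions can miss small shifts in very late DNA.
7. Look for readthrough in both lines by allele-resolved nascent RNA sequencing. Excise or redesign a cassette that shifts timing alone. If the fragment raises transcription, remove the cassette before claiming an independent timing effect.

Direct evidence for this promoter ranking is limited to one locus and cell type, and no universally safe expression level or transcript length is known. The cassette-only line tells you whether the default holds at your site.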